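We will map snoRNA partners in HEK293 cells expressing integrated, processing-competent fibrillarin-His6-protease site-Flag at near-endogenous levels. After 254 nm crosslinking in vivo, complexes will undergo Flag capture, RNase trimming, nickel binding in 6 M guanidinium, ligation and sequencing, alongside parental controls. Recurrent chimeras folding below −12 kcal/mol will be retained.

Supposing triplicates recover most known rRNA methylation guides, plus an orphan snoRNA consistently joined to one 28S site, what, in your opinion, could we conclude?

In the living cell, a tagged fibrillarin molecule assembles with NOP56, NOP58, SNU13 and a box C/D snoRNA, then encounters pre-rRNA in the nucleolus. The tag or transgene could conceivably send it to inappropriate partners. However, to explain the new contact, it would have to redirect a particular snoRNA to a particular site, and that choice is governed mainly by RNA base pairing. Near-endogenous expression, competent processing and recovery of the known guides all indicate normal behaviour, making this explanation unlikely.

Irradiation then fixes the protein to RNA that it is touching, but generally leaves the two RNA strands held together only by pairing. During lysis, Flag capture and trimming, the complex spends a long time outside the cell, where a guide could lose its partner or acquire another. Guanidinium removes noncovalently associated proteins and much loose RNA, and ligation on the beads favours fragments that are still held together. Chance joining to abundant rRNA should mostly give scattered chimeras or common hotspots shared by many snoRNAs. Sequence-directed pairing after lysis is harder to exclude, and neither parental controls nor the energy cutoff tests it directly. Still, accurate recovery of known pairs suggests that native duplexes dominate, so a recurrent site specific to this orphan probably reflects a cellular contact.

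Finally, a bound snoRNA need not be directing catalysis, since some box C/D RNAs pair with pre-rRNA to assist folding or processing.

The reasonable conclusion is that the method captures genuine guide-target pairs and that the orphan very probably pairs with this 28S site in fibrillarin-containing complexes. It becomes a strong candidate methylation guide if the duplex places a 28S nucleotide opposite the fifth position upstream of box D or D′. Establishing that function would require showing that this nucleotide is 2′-O-methylated, for example by RiboMeth-seq, and loses its methylation when the snoRNA is removed.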